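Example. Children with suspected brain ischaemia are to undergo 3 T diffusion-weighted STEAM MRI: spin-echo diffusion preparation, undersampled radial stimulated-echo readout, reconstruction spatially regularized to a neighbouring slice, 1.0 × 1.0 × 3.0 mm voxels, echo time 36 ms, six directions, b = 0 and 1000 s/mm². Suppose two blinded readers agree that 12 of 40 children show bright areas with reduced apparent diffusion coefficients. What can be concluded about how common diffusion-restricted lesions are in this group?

Your count depends on how small or faint a lesion this sequence can show. Bright areas with reduced diffusion coefficients are credible positives, since the reduction argues against simple T2 shine-through. The harder question concerns the 28 negative children.

A stimulated echo gives up half the available signal and is read out with small flip angles, and your voxels hold only 3 mm³. The 36 ms echo time also removes much of the T2 brightening that helps infarcts stand out on echo-planar images. Undersampling and regularization to a neighbouring slice can further weaken a focus confined to one slice. Large, strongly restricted infarcts should survive all this, but punctate or mildly restricted lesions may not, and these could be a child's only finding. Missing just four such children would turn a true 40% into 30%. Reduced distortion may recover some lesions near the skull base, but will not help elsewhere. Reader agreement cannot reveal the losses, because both readers see the same images.

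You can conclude that 30% had lesions visible with this sequence (95% interval roughly 18–45%), which probably underestimates how many have diffusion-restricted lesions. To size the shortfall, add standard echo-planar diffusion imaging in the same session and read it independently.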